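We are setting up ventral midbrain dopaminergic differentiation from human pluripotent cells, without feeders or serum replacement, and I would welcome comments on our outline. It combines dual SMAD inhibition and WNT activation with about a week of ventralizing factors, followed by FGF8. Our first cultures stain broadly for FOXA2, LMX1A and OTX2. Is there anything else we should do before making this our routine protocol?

Add EN1 to your panel and use it to decide when purmorphamine ends. Your present stains can look equally good whether EN1 is scarce or common, and continuing the agonist beyond the first week can increase the EN1-positive share considerably.

On day 0, start 100 nM LDN193189, 10 µM SB431542 and about 0.8 µM CHIR99021 in Neurobasal with B27, dropping SB431542 on day 5. Supply 2 µM purmorphamine and 100 ng/mL SHH from day 1, 100 ng/mL FGF8b from day 9, and 7 µM CHIR from day 11, maintaining these four until day 16.

The case for prolonged exposure is still modest, so include matched wells that differ only in losing purmorphamine on day 7. Over at least three runs, count cells positive for both EN1 and LMX1A on day 16 and divide by all nuclei. Make the consistently better arm your routine, provided it retains FOXA2 and OTX2. Check that EN1 overlaps OTX2 and that GBX2 and KROX20 are low, since EN1 alone could indicate hindbrain. Finally, look for EN1 and FOXA2 in your mature TH-positive neurons.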